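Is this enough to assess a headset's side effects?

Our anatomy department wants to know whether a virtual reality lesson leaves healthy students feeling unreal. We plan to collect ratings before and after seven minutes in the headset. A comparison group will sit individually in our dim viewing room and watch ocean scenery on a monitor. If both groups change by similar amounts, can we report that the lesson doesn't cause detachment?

No, because both activities might cause it. Passively watching scenery alone in a dim room raises feelings of unreality in people with average or high trait dissociation, which could mask a headset effect.

Have the comparison group read a neutral factual article, matching room, lighting, and duration across groups. Score depersonalization/derealization separately from absorption, which even reading can increase. Evidence for this control is limited and doesn't come from headset research, so measure trait dissociation on another day and verify that readers' detachment stays steady at low, average, and high levels.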